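To find soil bacteria that make β-lactamase inhibitors, microbiologists look for isolates that let penicillin clear a resistant lawn. The customary dose reveals strong producers, but weak ones may appear only with tenfold more, probably because partly inhibited enzyme copes with a little penicillin. Any screen can thus pass its positive control while hiding weaker activity.

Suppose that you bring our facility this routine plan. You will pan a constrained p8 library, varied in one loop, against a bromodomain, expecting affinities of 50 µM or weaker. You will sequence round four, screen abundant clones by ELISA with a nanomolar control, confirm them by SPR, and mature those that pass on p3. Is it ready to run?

Your control, like the strong producer, says little about sensitivity to faint activity. Multivalent panning probably enriches binders that both assays miss. Your filter could then reject the best parent, although evidence on such clones is limited and some may simply grow quickly.

We would amend the plan first. Sequence early rounds too, and keep any clone that rises early and dominates, even with two negative assays, alongside your best confirmed binder. Check it by competition with that binder and by two rounds of selection on single-position NNK variants, leaving cysteines intact. Drop it if target-free panning looks the same. Otherwise, diversify each untouched loop on p8, with the original loop fixed, before moving improved clones to p3.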